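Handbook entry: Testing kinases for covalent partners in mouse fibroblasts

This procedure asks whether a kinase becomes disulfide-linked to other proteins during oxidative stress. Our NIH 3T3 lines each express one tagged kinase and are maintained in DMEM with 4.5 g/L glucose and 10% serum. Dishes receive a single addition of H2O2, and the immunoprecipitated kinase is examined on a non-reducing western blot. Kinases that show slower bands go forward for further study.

1. Grow cells in 1 g/L glucose DMEM beforehand, piloting overnight against several days. Abundant glucose can hide disulfides, probably by supplying NADPH for their removal.
2. Add peroxide in that same medium. Moving high-glucose cells into PBS just for treatment is unlikely to help, because their reducing capacity comes with them.
3. Keep a parallel 4.5 g/L set, with untreated dishes in both media, to expose oxidation from glucose limitation alone.
4. Compare media before rejecting a kinase. The evidence is limited to tagged p53 in HEK293T cells, so fibroblasts may differ.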